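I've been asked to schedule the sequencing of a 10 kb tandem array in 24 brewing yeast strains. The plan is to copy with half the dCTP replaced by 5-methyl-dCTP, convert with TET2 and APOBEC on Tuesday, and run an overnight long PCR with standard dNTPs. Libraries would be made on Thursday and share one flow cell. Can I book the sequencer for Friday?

My timetable treats the copying of long, heavily altered molecules as routine. Yet changing a template can change how well it amplifies, and a shortfall in each cycle compounds. Everything scheduled afterwards depends on that untested step.

For me, that step is the overnight PCR. Converted human DNA of this size can give almost no full-length product with standard nucleotides. I don't know that yeast will behave likewise, especially as the cause is unknown, but I could reach Thursday with 24 empty lanes and a paid slot.

So I'll book only after a pilot, and order enough 5-methyl-dCTP for the second PCR too. Its presence there can restore efficient amplification without changing the mutation pattern. I'll split one converted strain between standard dNTPs and a mix of 100 µM 5-methyl-dCTP, 100 µM dCTP and 200 µM of each remaining nucleotide. I'll extend at 65–68 °C for 10–15 minutes and sample between cycles 15 and 30. Once the methylated mix gives enough 10 kb product, I'll fix the lowest adequate cycle number and reserve the slot.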